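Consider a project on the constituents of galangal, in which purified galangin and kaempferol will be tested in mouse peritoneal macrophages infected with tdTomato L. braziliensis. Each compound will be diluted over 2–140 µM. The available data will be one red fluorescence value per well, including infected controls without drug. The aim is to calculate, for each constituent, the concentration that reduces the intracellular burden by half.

Begin with a well's signal above baseline, S = aP + G, where P is parasite burden, a is brightness per parasite, and G is background caused by the compound. The control gives S₀ = aP₀. Apparent inhibition is therefore

100 × (1 − S/S₀) = 100 × (1 − P/P₀) − 100 × G/S₀.

The first term on the right is the true inhibition, and the second is an error. If G grows with dose, it can cancel the entire response.

Galangin hides the response in this way from around 30 µM in RAW 264.7 cells with L. amazonensis, red reporter notwithstanding. Whether that carries over to kaempferol, primary macrophages or other filters is unsettled, so G needs checking here. The algebra invites subtracting a blank or washing G away, but neither has worked in the small amount of evidence available.

We therefore need an estimate of P that contains no G. Burden per macrophage equals the share of cells infected times the load in each infected cell, and both can be seen directly.

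1. Treat infected macrophages on chamber slides for 48 hours, retaining untreated infected controls.
2. Apply Diff-Quik and record amastigotes in 200–500 macrophages per culture.
3. Form the index I = percent infected × amastigotes per infected macrophage.
4. Since I tracks burden, compute inhibition as 100 × (1 − I/I₀). Fit the IC50 by nonlinear regression, or state that it exceeds 140 µM if half is never reached.
5. Determine CC50 over an equal exposure and give CC50/IC50, because galangin's toxic and effective concentrations lie close together.

The error term also tells us when fluorescence is admissible. Read uninfected macrophages given compound or vehicle, processed just like infected ones, and exclude doses where their difference is appreciable against the parasite signal. If the admissible doses define no IC50, they support percent inhibition alone. Wherever I falls while S stays level or rises, derive the potency from I.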